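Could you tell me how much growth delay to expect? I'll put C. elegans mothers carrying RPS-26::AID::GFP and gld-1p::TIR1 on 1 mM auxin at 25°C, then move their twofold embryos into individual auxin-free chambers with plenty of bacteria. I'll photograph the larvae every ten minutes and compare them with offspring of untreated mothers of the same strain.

People often worry that the tag makes worms smaller, but your controls carry it too.

I'd look instead at the distance between where degradation happens and where you need its result. Removing a protein from precursor cells doesn't ensure that their descendants lack it, however generous the dose.

Your TIR1 works chiefly in the distal gonad, and your measurement comes after oogenesis and embryogenesis. With this driver, hatchling RPS-26 is unchanged even at 1 mM, so expect no delay from depletion. Late resynthesis, expression strength and timing are all possible explanations, and none is established. You might conclude that starting ribosome levels don't matter without ever having altered them.

Pick the driver first and adjust auxin afterwards. Use homozygous sun-1p::TIR1, active in both germline and early embryo, and give mothers 250 µM for 24 hours from L4. Their hatchlings should have about 12% less RPS-26 and grow more slowly at first. Verify the drop at hatching, and fit growth over roughly 2.5-6 hours afterwards, because both protein and growth largely recover during L1.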